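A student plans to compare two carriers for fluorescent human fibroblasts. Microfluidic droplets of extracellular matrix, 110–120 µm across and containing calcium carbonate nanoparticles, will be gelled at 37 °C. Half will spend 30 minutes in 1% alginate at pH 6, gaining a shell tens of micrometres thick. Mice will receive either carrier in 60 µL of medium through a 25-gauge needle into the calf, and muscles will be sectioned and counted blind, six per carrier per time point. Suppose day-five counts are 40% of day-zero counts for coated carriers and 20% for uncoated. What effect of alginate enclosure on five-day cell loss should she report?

She should report that alginate enclosure reduced net five-day cell loss from 80% to 60%. That is a reduction of 20 percentage points, or one quarter, and corresponds to twice the retention. She should attach a confidence interval based on variation between animals.

Each carrier is compared with its own day-zero count, which allows for differences in loading and delivery, and blind counting guards against scoring bias. Could the needle have stripped the shells? A 25-gauge bore is roughly 260 µm, whereas the coated droplets are roughly 150–200 µm across. They are also deformable and suspended in thin medium, so they should pass without widespread tearing. Any occasional damage would make the coated group more like the uncoated one, shrinking the difference, so it would not explain the advantage.

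The counts combine death, escape, clearance and any division, and so do not identify how the shell helps. They support the conclusion that enclosure doubled the fraction of delivered cells present in the muscle at day five.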